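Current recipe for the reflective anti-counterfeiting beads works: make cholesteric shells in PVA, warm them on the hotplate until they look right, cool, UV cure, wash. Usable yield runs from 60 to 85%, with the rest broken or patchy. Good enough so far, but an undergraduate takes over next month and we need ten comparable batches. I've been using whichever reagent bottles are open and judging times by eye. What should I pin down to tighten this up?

Pin down the heating step first, since "until they look right" is the hardest part to hand over and a likely source of patchiness. Run two or three batches your usual way with a thermocouple in a matching vial of water, and turn what you actually do into a set temperature, hold time and cooling routine. Measure where your mixture starts to clear and stay at least 5 °C below that, since shells that turn isotropic can come back patchy or burst on cooling. Use a fixed volume in a capped vial in a block or water bath, which is more reproducible than a hotplate. Photograph underdone and ready shells as a reference.

Next, set aside one lot of each reagent, enough for all ten batches plus practice. PVA molecular weight and degree of hydrolysis both matter, so record them, and make solutions by weight with a fixed shelf life. If you do need to clear the shells, try a small batch with at least 98% hydrolysed PVA instead of the usual 87 to 89%, which can prevent the bursting, though not the patchiness. Prepare one cholesteric master mix, because small dopant errors shift the colour. Store it in cold, dark aliquots and make sure each is fully remixed before use.

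Fix the flow rates, target diameter and shell thickness, and the wait before heating. For curing, specify lamp distance, measured intensity, time, sample depth and temperature, since curing locks in whatever pitch the shells have at that moment. Write down the wash solvent, volumes, number of rinses and transfer method too.

Define "usable" before starting, with limits on size, colour and patchiness under fixed lighting. Score about 100 shells after production, heating, cooling, curing and washing, so a poor batch shows where it went wrong. Patchiness before curing points to annealing, while breakage during washing suggests undercuring or rough handling.

Put it all on a one-page batch sheet. Have the student watch one run, then do two from the sheet alone, and add anything they have to ask you. Start the ten once both practice batches meet your target, say 75% usable, and keep a good batch as the colour standard.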